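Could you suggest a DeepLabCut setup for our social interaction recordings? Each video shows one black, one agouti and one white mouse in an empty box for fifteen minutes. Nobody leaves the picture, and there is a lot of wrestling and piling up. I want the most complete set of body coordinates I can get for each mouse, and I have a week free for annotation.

A quick multi-animal run would lose points and swap mice in the pileups, and a week of extra annotation would barely help. Since coats reveal identity, use a single-animal project (`multianimal=False`) with separate body parts for each mouse: `black_nose`, `agouti_nose`, `white_nose`, and likewise for every landmark. This predicts every point without having to assemble bodies. Label all three mice, with plenty of contacts. The evidence is modest and forced predictions can be misplaced, so check what fraction of all hand-labeled points in held-out pileups come back correct.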